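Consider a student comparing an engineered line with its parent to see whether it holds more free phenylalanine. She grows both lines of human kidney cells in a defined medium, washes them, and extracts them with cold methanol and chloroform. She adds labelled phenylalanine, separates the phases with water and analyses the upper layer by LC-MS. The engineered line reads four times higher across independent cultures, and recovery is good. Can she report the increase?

The usual approach is to partition with water and quantify against a labelled standard, and its flaw is that the standard corrects for phenylalanine lost but cannot reveal phenylalanine created. That matters in plants rich in arogenate, such as those with deregulated DAHP synthase. Their arogenate converts during unbuffered extraction and can multiply the reading. For such tissue we partition at pH 10, keep the extract alkaline and separate the two compounds on the column.

Now look at what she grew. These are human cells in defined medium. Animals have no shikimate pathway, so the cells make no arogenate, and the medium supplies none. There is nothing here to convert, and alkaline buffer would protect nothing.

She should keep her extraction. She identifies the peak by the standard's retention time, divides its area by that of the labelled standard, reads the amount from her calibration curve and normalises to cell number or protein. With ordinary blanks and signals within the calibrated range, she can report the fourfold increase and its uncertainty across cultures.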